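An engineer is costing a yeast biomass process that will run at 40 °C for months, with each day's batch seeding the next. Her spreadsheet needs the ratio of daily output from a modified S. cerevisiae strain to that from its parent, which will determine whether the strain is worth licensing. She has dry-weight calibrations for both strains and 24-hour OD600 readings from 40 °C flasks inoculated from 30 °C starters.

The ratio must describe cells that have lived at 40 °C for many generations, so consider what her flasks contained.

A starter cell carries an amount M of enzymes and lipids made at 30 °C. After n doublings, it retains roughly M/2^n. Growth from OD600 0.1 to density D gives 2^n ≈ D/0.1, leaving M × 0.1/D. Waiting after saturation barely changes D. However, k similar batches leave M × (0.1/D)^k, which rapidly approaches zero.

Her flasks thus began with a full inheritance that routine batches will lack. This is an unproven explanation for a practical hazard: a benefit can be hidden for a day or two, giving a ratio misleadingly close to one.

She should carry five independent lineages per strain at 40 °C, resetting each to 0.1 every 24 hours with an inoculum of 0.1 × final volume / D. Seven passages is a starting plan, to be extended if either strain's plotted densities still drift. She should then average each lineage's last three passages and compare strains with a two-sided Welch's t-test. Converting those settled densities to net dry-weight gains gives her flask-scale estimate of the ratio.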